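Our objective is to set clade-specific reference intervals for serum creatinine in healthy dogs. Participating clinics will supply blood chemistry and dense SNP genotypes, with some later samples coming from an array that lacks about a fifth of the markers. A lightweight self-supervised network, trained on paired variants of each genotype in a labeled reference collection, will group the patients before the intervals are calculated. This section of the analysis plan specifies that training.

Misgrouped patients can distort an interval, and the way the pairs are made strongly affects the grouping. A network trained only by concealing genotypes misplaces about four times as many unseen dogs as one trained by flipping alleles. Concealing more does not make up the shortfall.

We will therefore rely on flipping, supplemented by masking. Every training view will receive two newly drawn rates, both uniform between near zero and 0.99. The first governs flips, which move 0 or 2 to 1 and move 1 to either extreme with equal odds. The second governs the masking applied next. Inputs will be one-hot encoded as 0, 1, 2 or missing.

As a check, we will fit each augmentation separately and both jointly, under several seeds. Withheld reference dogs, given the same gaps as the smaller array, will be labeled from their three nearest training neighbors.

Tolerance of chip gaps is known for the combination in human data, but isn't established for flipping alone. We will calculate intervals from the combined model's groups unless another option wins by more than seed noise.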